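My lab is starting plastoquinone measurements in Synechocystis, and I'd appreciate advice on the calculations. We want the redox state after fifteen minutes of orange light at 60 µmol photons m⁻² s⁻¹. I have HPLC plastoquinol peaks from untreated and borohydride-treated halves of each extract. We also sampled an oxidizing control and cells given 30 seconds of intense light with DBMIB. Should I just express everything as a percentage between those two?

Give the reduced fraction of total plastoquinone before any scaled percentage. That fraction, F, is the untreated peak divided by the borohydride-treated peak. Tabulate it for the orange-light samples and both controls, together with spectrum, intensity and exposure time.

Scaling assumes that the same fixed pool responds in 30 seconds and in fifteen minutes. This can fail in Chlamydomonas, where a short saturating exposure reduces about half the total, even with DBMIB, while minutes of ordinary light can reduce nearer two-thirds. The suspected cause is exchange with stored plastoquinone. That does not establish the same behavior in cyanobacteria, so test it in yours.

Validate both controls for your strain and growth conditions. Then sample under orange light at, say, 30 seconds and two, five and fifteen minutes, measuring F and total plastoquinone per cell. If F climbs past the reduced control at a constant total, recruitment is plausible. A rising total points to synthesis.

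Finally, calculate 100 × (F − F_ox)/(F_red − F_ox) from your oxidized and reduced controls, propagating their errors. Present it as an index and leave values above 100% intact.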